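Things labelled inactive often keep some activity, and abundance or a sensitive detector can make it loom large. I've been reading about an adrenaline receptor whose "uncoupling" mutation still allows a strong calcium response. It reaches the cell surface poorly, but overexpression and amplification probably make a little receptor go a long way.

I also read about software meant to cancel the variation in a speaker's vowels as they hear them. Much of it can remain, probably because of processing errors. That is a different mechanism, but again the label promises more than is delivered.

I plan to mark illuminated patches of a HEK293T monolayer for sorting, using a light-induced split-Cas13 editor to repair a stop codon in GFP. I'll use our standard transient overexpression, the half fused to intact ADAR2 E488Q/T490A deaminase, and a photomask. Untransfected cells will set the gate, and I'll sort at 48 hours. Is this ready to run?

I'm treating "masked" as others treated "uncoupled" or "cancelled". My enzyme isn't even weakened: it is plentiful and merely unrecruited. Shaded cells can therefore turn green and contaminate what I'd call the illuminated population.

So I'm not ready. Overexpressed hyperactive ADAR2 repairs stop-codon reporters with no guide present, and the targeting guide adds only a little. I couldn't have guessed that E488Q/T490A increases leak along with induced editing, but it does. I'll run reporter alone, reporter with the deaminase half, those with guide, and the full editor unlit and lit. Before shortening guides, I'll compare wild-type and hyperactive variants at matched expression. I'll choose the best light-to-dark ratio that marks enough cells, and set my gate on that editor's unlit cells.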